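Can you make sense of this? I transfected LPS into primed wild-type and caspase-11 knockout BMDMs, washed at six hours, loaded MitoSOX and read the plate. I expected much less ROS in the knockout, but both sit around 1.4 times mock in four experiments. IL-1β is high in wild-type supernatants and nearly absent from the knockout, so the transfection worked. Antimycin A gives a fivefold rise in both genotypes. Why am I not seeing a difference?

You are probably washing away the wild-type cells that responded. By six hours, caspase-11 has driven many through pyroptosis, and these detach or lose the membrane potential needed to load MitoSOX. You are then comparing a depleted well with a full knockout monolayer, so equal totals could hide different signals per cell. Antimycin shows that the dye works, but does not control for this loss.

1. Check cell loss first by counting Hoechst-stained nuclei after washing and measuring supernatant LDH. Fewer cells and more LDH in wild-type wells would support this explanation. Normalizing cannot recover the missing responders.
2. Repeat both genotypes, mock and transfected, with and without 5 mM glycine, which suppresses rupture but leaves gasdermin D pores active. Add it an hour before transfection and keep it through staining, washing and reading.
3. Protection may vary with the trigger, so confirm that wild-type LDH falls to about the knockout level, with comparable cell counts and unchanged mock fluorescence. If LDH stays unequal, stop sooner or transfect less LPS.
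4. For timing, load 2.5 µM MitoSOX for 15 to 20 minutes, wash, transfect and image every 15 minutes without further washes. Exclude nuclei, where oxidized dye binds DNA. Without live imaging, use flow cytometry at one, two and three hours, pooling floating and attached cells. Choose a far-red dead-cell stain, since propidium iodide overlaps with MitoSOX. Early readings may precede the response, and gating on dye-negative cells discards those with open pores.

Higher wild-type signal over matched mock with glycine suggests that lysis hid the difference. If the genotypes still match with equal LDH, the 1.4-fold rise is probably largely independent of caspase-11. Make sure your mock includes both priming and transfection reagent, since either can raise ROS.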